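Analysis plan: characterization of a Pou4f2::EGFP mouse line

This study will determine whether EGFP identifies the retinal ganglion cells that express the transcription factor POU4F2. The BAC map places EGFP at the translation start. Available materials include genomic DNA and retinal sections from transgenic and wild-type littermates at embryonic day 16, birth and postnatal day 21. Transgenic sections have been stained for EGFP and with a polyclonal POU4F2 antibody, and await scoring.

Overlap will be interpreted only after we exclude antibody binding to the reporter. An undocumented POU4F2 fragment fused to EGFP could make every green cell double-positive and conceal ectopic expression.

We will inspect both genotypes in single optical sections at standard and increased gain. Cytoplasmic POU4F2 signal mirroring EGFP will be treated as suspect. We will also sequence the junction between the 5′ untranslated region and EGFP and align its translation with the immunogen. Any fusion will be expressed in cultured cells and stained, with controls using unfused EGFP and omitting anti-GFP.

If the reporter lacks the epitopes and staining matches wild type, direct overlap will be the endpoint.

If the antibody recognizes the reporter, we will substitute two endpoints based on the ganglion cell marker RBPMS. Composition is N(X+ and RBPMS+)/N(X+), and coverage is N(X+ and RBPMS+)/N(RBPMS+), where X is POU4F2 in wild types and EGFP in transgenics. Both will be compared at each age, testing whether EGFP follows developmental changes in the native pattern. Conclusions will then be limited to population-level agreement.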